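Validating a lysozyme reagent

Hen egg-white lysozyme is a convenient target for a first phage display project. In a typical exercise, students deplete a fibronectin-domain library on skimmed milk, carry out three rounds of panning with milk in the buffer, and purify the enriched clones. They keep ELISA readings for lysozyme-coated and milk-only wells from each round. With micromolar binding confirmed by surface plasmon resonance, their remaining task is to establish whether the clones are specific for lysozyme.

The most informative control is bovine α-lactalbumin. This milk protein shares lysozyme's fold despite modest sequence identity and opposite net charge. Neither depletion nor soluble milk guarantees removal of clones that recognise it, and a survivor may bind both proteins equally while ignoring serum albumin. High readings in milk-only wells make the test more urgent.

Obtain purified α-lactalbumin and record whether it is calcium-depleted. Titrate each clone against it and against lysozyme in twofold steps from about 0.08 to 10 µM, going lower if responses saturate. Keep the orientation and fitting model identical, then divide the α-lactalbumin Kd by the lysozyme Kd. A quotient near one means the clone cannot distinguish them.

Check stickiness at 10 µM with serum albumin and, if space permits, positively charged cytochrome c. Put the unselected scaffold through the same panel to learn whether binding was acquired.

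Constants above 10 µM are approximate, and oligomeric binders on dense surfaces yield only apparent affinities. Depletion is known to fail sometimes, but too few clones have been examined to say how often.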